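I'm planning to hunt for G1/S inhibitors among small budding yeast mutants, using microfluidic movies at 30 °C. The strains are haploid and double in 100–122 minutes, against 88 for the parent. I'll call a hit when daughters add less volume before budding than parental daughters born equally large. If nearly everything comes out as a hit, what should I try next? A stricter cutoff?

**Best answer:** First ask what else moves your score. When groups differ in two things that both affect a number, either can produce a hit, and a stricter cutoff can't tell which did. An MRI index of water movement along brain vessels has this trouble: nerve fibres crossing in the same direction raise it too, so wiring passes for flow.

Your second ingredient is growth rate, which multiplies time in G1 to give log volume gain. All your mutants are slow, so all would gain less even with their inhibitors intact.

Reanalyse the movies for duration. As it happens, wild-type daughters of a given birth size keep nearly the same G1 length across doubling times of 86–124 minutes, and slow ones just bud smaller. With at least 100 daughters per strain, make ten bins across the shared birth sizes and average the mutant-minus-parent differences in median minutes. Set your cutoff from parental replicates, and pursue the negative scores, expecting real shortenings of around ten minutes.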